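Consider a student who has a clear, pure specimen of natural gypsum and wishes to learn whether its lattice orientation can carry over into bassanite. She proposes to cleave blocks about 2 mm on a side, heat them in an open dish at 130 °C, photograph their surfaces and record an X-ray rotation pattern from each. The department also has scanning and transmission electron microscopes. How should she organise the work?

The customary approach is to heat a large crystal and examine it whole, but this can mislead in either direction. The block keeps its shape and grows aligned needles, suggesting order throughout, while bulk diffraction shows unoriented bassanite, suggesting that none survives. Yet gypsum ground before heating gives grains that diffract as single crystals over submicrometre areas. This points to topotaxy, the inheritance of lattice orientation.

The essential choices are therefore to grind before heating and to probe small areas gently.

1. Reduce the gypsum to micrometre grains, and only then heat it for 1 hour at 130 °C.
2. Pass it through a 35 µm sieve, sonicate for 20 seconds in absolute ethanol, and deposit it on carbon-coated grids.
3. Collect electron diffraction from regions about 400 nm across in several grains. At 200 kV, allow no more than about 3,400 electrons/Å², because extended exposure creates insoluble anhydrite and calcium oxide.
4. Exclude patterns containing calcium oxide rings, and any [010] pattern that has lost its weak h0l spots with odd l.
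5. Read single-crystal bassanite patterns as support for topotaxy in small grains. To establish an orientation relationship, index the same grain before and after conversion.

Is success assured? No. The route works for one pure natural gypsum with the powder heated at 130 °C, and is not established for other sources or for humid or sealed heating. Its reason for working is also unsettled. Water trapped in large pieces probably dissolves gypsum and precipitates unoriented crystals, but a wide beam might instead be averaging domains rotated by cracking. The procedure is usable in either case.

The student can test her blocks by heating them alongside thin flakes from the same specimen and comparing rotation patterns before and after, judging the product by bassanite reflections alone. That can reveal a size effect, though not its cause. She should begin with the powder and confine her conclusion to small grains.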